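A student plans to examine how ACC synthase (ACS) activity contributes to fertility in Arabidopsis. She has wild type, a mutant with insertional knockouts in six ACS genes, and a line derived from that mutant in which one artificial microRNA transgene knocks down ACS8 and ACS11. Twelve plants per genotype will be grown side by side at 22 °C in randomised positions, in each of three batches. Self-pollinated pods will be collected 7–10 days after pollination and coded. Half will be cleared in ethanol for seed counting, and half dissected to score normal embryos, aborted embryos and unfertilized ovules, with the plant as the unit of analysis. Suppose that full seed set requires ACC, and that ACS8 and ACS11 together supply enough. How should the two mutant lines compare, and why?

Let's follow an ovule in each line. As the flower opens, it has a limited window in which to receive a pollen tube, be fertilized and start a seed. In the sextuple mutant, ACS8 and ACS11 still make enough ACC for this, by our supposition. In the derived line, the microRNA continually suppresses those two transcripts, and because ACS proteins generally turn over quickly, there is little stored enzyme to fall back on.

We should ask whether the knockdown leaves enough ACC anyway. The remaining supply would have to stay above the threshold in the relevant floral tissues. That is possible with a weak or silenced transgene, so transcript levels would be worth checking if the lines looked alike, but with six genes already gone there is little spare capacity. Could the wild-type neighbours rescue our ovule? ACC is not volatile, and the ethylene they release is heavily diluted in a ventilated growth room, so that is unlikely.

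Now we wait 7–10 days and pick the pod. Wounding may induce ACC synthesis within minutes to hours, but fertilization was settled days ago. An unfertilized ovule is now a tiny shrivelled remnant, an aborted seed is usually larger and pale or brown, and a healthy seed is plump and green. Very early abortions can resemble unfertilized ovules, which could blur those categories without changing the count of normal seeds. Ethanol removes pigment and leaves the seeds in place, so we are reading a durable record.

We therefore expect the sextuple mutant to have roughly wild-type seed set, and the knockdown line to have fewer seeds, more gaps and probably shorter pods, because it loses the remaining sufficient source of ACC. Partial knockdown makes reduced fertility likelier than sterility. The dissections will show whether the loss falls mainly at fertilization or afterwards, which the supposition alone does not specify.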